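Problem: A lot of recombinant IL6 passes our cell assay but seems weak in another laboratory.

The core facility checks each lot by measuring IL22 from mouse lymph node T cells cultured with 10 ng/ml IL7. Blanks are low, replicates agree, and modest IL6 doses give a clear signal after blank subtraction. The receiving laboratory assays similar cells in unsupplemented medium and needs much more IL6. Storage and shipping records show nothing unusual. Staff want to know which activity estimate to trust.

Possible cause: The facility may be measuring the combined action of IL6 and IL7. A maintenance dose of IL7 can induce little IL22 yet make a weak IL6 dose look effective. The extra signal arises only where both are present, so blank subtraction leaves it in place. Evidence for this is limited to one lymphoma line, so confirm it in your cells before changing the lot's rating.

Procedure:

1. Wash one batch of cells thoroughly. Use IL7-free medium for resuspension and for every dilution.
2. Divide the batch and return 10 ng/ml IL7 to one half.
3. Treat each half with 0, 1, 10 and 50 ng/ml IL6 from the same vial, and with a known IL22 inducer as a positive control. Quadruplicates take 40 wells. Retain the lower doses, because the halves may look alike at saturation.
4. At 24 hours, assay IL22 and count viable cells in all wells.
5. Within each half, subtract its own blank from each dose's mean. Call the result A without IL7 and B with IL7. If B − A is positive in repeated, independent preparations, the response is more than additive.
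6. Redo the arithmetic per viable cell and inspect the positive controls. Cells failing from lack of IL7 also secrete less, which could equally explain the other laboratory's result.
7. If the deprived cells deteriorate, reduce the incubation time or find the lowest IL7 concentration that sustains them, and label the activity as conditional on IL7.

Interpretation: A estimates activity without concurrent IL7, although previous exposure may have primed the cells. Agreement between A and B at 24 hours does not exclude a difference at 48. The existing assay remains suitable for comparing lots if the certificate states that activity was measured with IL7 present.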